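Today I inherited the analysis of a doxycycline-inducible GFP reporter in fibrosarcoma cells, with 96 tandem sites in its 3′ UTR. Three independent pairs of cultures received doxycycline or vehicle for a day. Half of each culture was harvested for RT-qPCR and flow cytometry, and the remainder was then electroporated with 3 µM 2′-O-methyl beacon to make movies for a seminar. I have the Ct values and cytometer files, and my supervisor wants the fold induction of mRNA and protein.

Could the probe have contributed to these numbers? Beacons of this chemistry bound to tandem 3′-UTR sites can push up both message and protein in susceptible lines, typically seen a day after loading at around 1.6 µM or more. That requires the measured cells to have contained the probe. Mine were harvested before any electroporation took place, so the beacon cannot have affected them. The ordinary induced-versus-vehicle comparison is right, and it needs no probe titration.

1. I'll inspect the amplification curves, the agreement among technical replicates, and the no-template and no-reverse-transcriptase wells. I'll also confirm that the reference gene holds steady with doxycycline.

2. For each sample, I'll average the technical replicates and calculate ΔCt = Ct(GFP) − Ct(reference), which corrects for the amount of input.

3. Within each pair, I'll calculate ΔΔCt = ΔCt(doxycycline) − ΔCt(vehicle). Fold induction is 2^(−ΔΔCt), provided both assays amplify with close to 100% efficiency. Otherwise I'll use their measured efficiencies.

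4. In the cytometer files, I'll apply the same gates for intact single cells throughout, take the median GFP intensity, and subtract the autofluorescence of reporter-free cells. Dividing the corrected doxycycline value by the corrected vehicle value gives protein induction. If the histogram has two peaks, I'll also give the fraction responding.

5. I'll check that the vehicle signal is clearly above background in both assays. If it isn't, the ratio will be unstable, and I'll report a lower bound instead.

6. I'll treat the three pairs as my replicates, calculate the mean and confidence interval of their log fold changes, and convert back for the figure, showing each pair as a point.

I can then report the result as the reporter's response to doxycycline.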